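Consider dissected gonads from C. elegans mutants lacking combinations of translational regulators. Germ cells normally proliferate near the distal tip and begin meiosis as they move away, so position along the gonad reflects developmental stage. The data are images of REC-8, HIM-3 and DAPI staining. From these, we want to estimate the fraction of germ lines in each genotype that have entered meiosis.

Equating HIM-3 staining with entry can create a false block. A signal requires both entry and detectable protein, so, ignoring background:

Stained fraction = entry fraction × probability of detection given entry.

Removing RNA regulators can lower either factor. In gld-1 gls-1, the second is essentially zero, so HIM-3 reveals nothing about the first.

We therefore need other consequences of entry. Locate a boundary where nucleoplasmic REC-8 declines and crescent nuclei emerge, then confirm envelope staining beyond it with anti-phospho-SUN-1. Divide the germ lines meeting all three criteria by the number examined.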